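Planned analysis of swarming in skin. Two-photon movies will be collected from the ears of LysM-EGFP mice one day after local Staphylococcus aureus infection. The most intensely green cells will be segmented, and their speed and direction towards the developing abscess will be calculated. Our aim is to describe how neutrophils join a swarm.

Cell identity will be validated first. EGFP intensity stops distinguishing neutrophils from monocytes in the spleen during established systemic listeriosis, which makes it worth testing in staphylococcal skin infection.

Ear cells from approximately three infected and three uninfected mice, matched to our dose and timing, will be classified by viability, CD11b, Ly6C and Ly6G (1A8) alone. We will overlay the subsets' EGFP profiles at shared, nonsaturating settings. Separation in both groups, verified microscopically, will permit a neutrophil threshold. Failing that, we will report swarming by myelomonocytic cells.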